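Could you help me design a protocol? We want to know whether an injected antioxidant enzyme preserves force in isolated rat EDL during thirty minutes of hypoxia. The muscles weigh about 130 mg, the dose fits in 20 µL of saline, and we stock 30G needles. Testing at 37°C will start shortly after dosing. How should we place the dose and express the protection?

Start by treating the delivery as an intervention of its own. Where output depends on long strands, damage probably follows the number of strands interrupted, which can be large even for a tiny hole. A needle run along an EDL crosses many of its short, slanting fibers. If you used pre-injection force as your reference, you would count that injury as hypoxic loss and could overlook real protection.

Two lengthwise 30G passes lower maximal specific force by roughly 30%. Dry passes are enough, and 20 µL of saline makes no detectable difference. The estimate rests on limited evidence, so plan on 0.7 times your usual force until you have your own ratio.

Get that ratio from a pilot of untreated, needle-only and saline muscles, handled for equal times and tested at 100–200 Hz, where the deficit shows best. Begin with two passes of 10 µL. If you need more force, try fewer or shorter passes before cutting volume, then fix their number, length and direction.

In the main experiment, take each baseline after injection. Compare enzyme with saline on the fraction of that baseline retained after hypoxia, and report absolute specific force too.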